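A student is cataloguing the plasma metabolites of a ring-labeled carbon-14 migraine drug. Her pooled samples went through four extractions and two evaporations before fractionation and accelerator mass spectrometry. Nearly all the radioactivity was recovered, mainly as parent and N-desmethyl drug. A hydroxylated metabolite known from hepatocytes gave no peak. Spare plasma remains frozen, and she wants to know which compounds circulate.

Question 1. Does her recovery show that the hydroxylated metabolite was absent?

No. Workup could have converted it into N-desmethyl drug, which retains the label.

Question 2. What should she do before finishing her catalogue?

She should thaw untouched plasma covering the profiled times, precipitate proteins once in the cold, omit evaporation, and promptly compare it with the processed extract by high-resolution LC-MS, seeking parent plus 15.995 Da.

Question 3. What if she confirms the metabolite only in fresh plasma?

It circulates but remains unquantified, and her N-desmethyl peak may represent both compounds.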